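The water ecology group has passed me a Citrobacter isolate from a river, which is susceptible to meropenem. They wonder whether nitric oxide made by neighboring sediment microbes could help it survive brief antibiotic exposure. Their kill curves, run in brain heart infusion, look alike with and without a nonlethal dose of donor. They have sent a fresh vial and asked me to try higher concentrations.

I should change the medium before spending that vial on bigger doses. Citrobacter can ferment and use other electron acceptors, so infusion broth may let it stay energized under nitric oxide, and β-lactam killing seems to need proton motive force. The evidence is thin and comes from imipenem in related bacteria, so I need to check this isolate directly.

I'll keep their dose and run exponential cultures in infusion and in minimal salts with 0.4% glucose, equally dense and equally shaken. Both sets need no addition, donor or CCCP, each with and without meropenem. CCCP is my positive control, starting near 50 µM and lowered if lethal. Provided meropenem kills in both media, I'll calculate S as ending CFU over starting CFU and compare log10(S with donor and drug / S with drug).

I'll also track growth and measure depolarization at 15 minutes as increased fluorescence of 1 µM DiSC3(5), using amino acid or glucose buffer with untreated and depolarized references.

If glucose brings stronger depolarization and rescue, their negative was specific to the broth. Killing despite deep, lasting depolarization would count against this mechanism.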